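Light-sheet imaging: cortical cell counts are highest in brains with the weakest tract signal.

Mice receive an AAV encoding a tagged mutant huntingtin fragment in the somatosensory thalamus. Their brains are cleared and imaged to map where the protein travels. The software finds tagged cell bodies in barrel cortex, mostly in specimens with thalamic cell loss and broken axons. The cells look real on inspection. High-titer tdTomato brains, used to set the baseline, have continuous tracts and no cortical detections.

Likely cause: Degenerating thalamic terminals may have released AAV, allowing cortical neurons to synthesize the fragment. The microscope cannot tell imported protein from locally made protein.

Why the baseline misleads: The tdTomato brains show how vector behaves in unbroken axons. A reporter that stays confined at high titer can still appear downstream during degeneration, so an empty baseline lends no weight to huntingtin transfer.

Remedy: Prepare brains given tdTomato vector together with the damaging huntingtin dose. Match their total particles to the tdTomato-only brains, and hold capsid, promoter and survival time constant. Include a huntingtin dose that leaves the tract intact, and record thalamic survival beside every cortical count.

Reading the result: If cortical tdTomato accompanies tract breakdown, classify the map as nonspecific spread. If only huntingtin appears, despite comparable damage and sensitive reporter detection, protein transfer becomes more credible.

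Confirmation: Vector escape is inferred from limited evidence, and leaked reporter protein could look similar. Reserve some uncleared tissue and test cortical cell bodies for transgene RNA before labeling any map as propagation.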